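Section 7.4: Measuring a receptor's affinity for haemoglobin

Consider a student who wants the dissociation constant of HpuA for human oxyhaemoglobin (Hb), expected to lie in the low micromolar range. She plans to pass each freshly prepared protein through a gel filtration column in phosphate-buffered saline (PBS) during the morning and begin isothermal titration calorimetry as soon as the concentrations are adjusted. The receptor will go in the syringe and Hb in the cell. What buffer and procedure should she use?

Plain PBS is the right buffer. These proteins can lose their ability to interact when concentrated samples of both are dialysed overnight without a reductant, even in the cold. The student, however, matches her buffers on a column and titrates straight away. Neither protein stands overnight unprotected, so she has no reason to add anything.

She should first equilibrate the column in a single batch of PBS, reserving some for dilutions and the blank. She then runs each protein separately and collects its peak. Using the same batch throughout matters because small differences between the syringe and cell solutions produce heats of mixing that can obscure binding.

Next she concentrates HpuA to 600–800 μM and adjusts Hb to 20–40 μM with the reserved buffer. She spins out any precipitate and measures the final concentrations, noting whether Hb is expressed as tetramer or as haem, since the fitted stoichiometry depends on that choice.

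She then loads Hb into the cell and HpuA into the syringe, lets the baseline settle at 25 °C, and starts the injections. Moving promptly from column to calorimeter is the most important part of this schedule, so the instrument should be clean and ready before the fractions are collected.

Afterwards she injects the same HpuA solution into reserved PBS with identical settings. This blank measures the receptor's heat of dilution, which she subtracts from the integrated heats before fitting a binding model.

Finally, she inspects the last injections to see how closely the curve approaches saturation. Receptor solubility can limit the syringe concentration and leave the curve incomplete, and her report should say so if it does. For HpuA, this arrangement gives an affinity within about twofold of that obtained by injecting concentrated Hb after dialysis with reductant.

She should go ahead in plain PBS and titrate as soon as the samples are ready.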